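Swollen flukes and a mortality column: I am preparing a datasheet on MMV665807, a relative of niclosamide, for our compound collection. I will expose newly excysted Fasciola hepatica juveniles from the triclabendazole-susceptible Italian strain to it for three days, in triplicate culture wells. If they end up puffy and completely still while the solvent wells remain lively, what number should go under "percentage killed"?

Wells like these arise because MMV665807 immobilises juveniles of this strain while leaving most with intact membranes and active enzymes after three days. Counting still flukes greatly overstates killing, so write "not determined" until you have stained them.

Include solvent and killed controls, first trying 40 µM triclabendazole for 72 hours for the latter. After scoring motility inhibition, wash three times with phosphate-buffered saline at 37°C. Stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide, in 60 µL per well, for 20 minutes at 37°C in darkness. Provided solvent flukes fluoresce green and killed controls red, count red-only flukes as dead and green-only flukes as viable, listing ambiguous ones separately.

**Reply:** What makes them freeze and swell? Would it change your advice if they were slowly dying?

**Answer:** I can't give you a confirmed cause, and slow death and recovery both remain possible. Neither changes the advice, since your column concerns day three. Enter the red-only percentage, and credit the compound only if it exceeds the solvent control across replicates.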